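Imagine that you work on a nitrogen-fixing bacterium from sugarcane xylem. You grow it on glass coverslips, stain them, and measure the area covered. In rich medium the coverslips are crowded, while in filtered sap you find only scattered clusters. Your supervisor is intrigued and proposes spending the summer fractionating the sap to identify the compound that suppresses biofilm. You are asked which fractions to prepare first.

Those coverslips are bare, whereas xylem walls are rich in cellulose. In sap, the wrong surface can cut coverage severalfold, so there may be no inhibitor to find. Before fractionating, coat coverslips overnight at 37°C with carboxymethyl cellulose–dopamine, using 20 mg/mL with 20 µL of 1 M NaOH per mL, and rinse three times. Repeat your assay beside bare glass, measuring growth and subtracting cell-free controls. You need both surfaces because the benefit is not established across species. If biofilm returns, your bacterium could make it in sap all along.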